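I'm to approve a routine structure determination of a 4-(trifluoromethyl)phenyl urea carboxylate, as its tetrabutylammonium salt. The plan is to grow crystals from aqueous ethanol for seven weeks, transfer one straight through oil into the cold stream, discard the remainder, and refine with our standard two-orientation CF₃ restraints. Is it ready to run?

Solvent loss on mounting is the obvious worry, but oil and immediate cooling cover that. I'm less comfortable with relying on a formula that will be seven weeks old. Anything left in a reactive medium may gradually be replaced by its products. A drug metabolite can disappear during long plasma workups, probably by becoming another expected metabolite, and nothing looks amiss. My restraints could be just as concealing, leaving me to publish the parent from a crystal of its product.

Such a salt's CF₃ can become COOH during weeks in wet ethanol. The evidence is thin, but I would be modelling ten electrons too many, so I'll amend the plan. We keep the liquor and spare crystals, and compare their accurate masses with the original solid's, looking for a drop of 23.998 Da. Before applying restraints, I'll omit the fluorines and check for a flat carboxyl group with two peaks about 123° apart.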